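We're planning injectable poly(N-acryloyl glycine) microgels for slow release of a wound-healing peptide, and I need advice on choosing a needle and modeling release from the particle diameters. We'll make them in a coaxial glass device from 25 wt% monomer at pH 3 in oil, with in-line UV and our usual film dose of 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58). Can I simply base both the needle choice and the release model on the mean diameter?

With that recipe, the mean will describe your particles poorly. The film dose of powder produces a size coefficient of variation upward of 50%, quite possibly because its surfactant changes how droplets detach. The largest particles could block a needle chosen for the average, and the smallest would release peptide by diffusion much sooner than your model predicts.

Fix this during synthesis by dropping to 0.001 wt% powder. Keep the monomer at 25 wt%, deliver it at 60 µL/h, and run the oil at 2400–3600 µL/h to bring the variation to around 5%. About 20 minutes of UV gives better than 90% conversion. Should you see debris or measure low conversion, try a longer exposure ahead of any extra initiator.

Then wash out the oil and residual monomer, load the peptide, and size the particles once they have swollen in the injection buffer. Choose a needle bore comfortably above the largest diameters and confirm that the suspension passes through it. Build your release model on the mean diameter and measured release of this 0.001 wt% batch.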